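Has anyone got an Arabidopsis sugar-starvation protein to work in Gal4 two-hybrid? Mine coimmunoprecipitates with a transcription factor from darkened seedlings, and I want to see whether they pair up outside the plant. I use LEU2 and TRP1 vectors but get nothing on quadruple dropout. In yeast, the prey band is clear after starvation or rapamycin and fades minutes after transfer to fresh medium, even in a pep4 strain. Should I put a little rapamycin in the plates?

Try MG-132 first. Your prey disappears under the very conditions needed to raise colonies, so empty plates tell you little about binding. Its loss in pep4 cells points away from the vacuole and toward the proteasome, which can destroy a plant protein as readily as a native one.

Rapamycin puts you in a bind. Around 200 ng/mL may preserve the prey but halts growth, and backing off until colonies form may let destruction resume. Blocking the proteasome acts after the kinase, and your usual reporter strain can still grow.

Start by dissolving MG-132 to 15 mM (7.1 mg/mL) in DMSO. Autoclave SD −Leu/−Trp for checking growth, along with SD −Leu/−Trp/−His and SD −Leu/−Trp/−Ade for selection. Set the quadruple dropout aside, as a faint interaction may not satisfy both reporters together.

Let the bottles cool to roughly 55°C. Each 500 mL gets 2.5 mL of your stock and 150 µL of 10% SDS, for **75 µM MG-132, 0.5% DMSO and 0.003% SDS**. Do not skip the SDS, which helps the drug get inside. Also pour all three media with just DMSO and SDS.

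Adjust cultures to an OD600 of 1 and spot a tenfold series on every plate. Include your pair, the bait with a known binder, and the bait with an unrelated prey. Look after three days at 30°C. You want your pair ahead of the unrelated prey on a selective plate and level with it on −Leu/−Trp. If that happens only with MG-132, turnover plausibly explains your earlier failure. If the controls are sickly only with the drug, use less.

The dose is a starting guess with narrow support, so run a western to verify that your prey rises before accepting a negative. Poor expression or an unsuitable fusion orientation needs a different fix. The inhibitor acts broadly, so follow any positive with a recombinant pull-down.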